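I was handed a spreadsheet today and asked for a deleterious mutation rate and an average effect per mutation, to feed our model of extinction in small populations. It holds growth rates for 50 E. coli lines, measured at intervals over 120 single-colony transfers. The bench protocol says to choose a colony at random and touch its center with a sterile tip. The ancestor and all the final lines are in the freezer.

Both parameters would come from the decline in mean growth and the spread among lines, assuming that chance alone decided which mutations stayed. So I need to know how each founder was drawn. The colony was random, but the cells always came from its starved core. Doing that repeatedly tends to give slower, tougher lines than sampling the edge. I would be counting selected slowness as mutational damage and passing the error into the extinction forecast.

I cannot subtract it, because its size is not established for our conditions. I will label any estimates provisional and center-picked, then compare heat and ethanol survival with the ancestor's.

For dependable inputs I need fresh lines. I will take the colony nearest a prior mark at a fixed age, lift all of it, vortex it thoroughly in 1 mL of sterile PBS, and replate from the diluted mixture. Viable counts per colony, N, will give me log₂N generations per transfer.

Selection during growth will persist, so I will simulate it, count mutations by sequencing, and give the modelers a range of compatible values.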